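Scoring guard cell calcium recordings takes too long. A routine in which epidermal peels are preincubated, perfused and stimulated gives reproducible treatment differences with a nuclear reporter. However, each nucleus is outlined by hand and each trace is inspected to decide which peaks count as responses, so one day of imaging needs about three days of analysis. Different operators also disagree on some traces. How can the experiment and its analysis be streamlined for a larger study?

Automate the outlining and replace peak judgements with one fixed measurement per nucleus. The preparation already works, so keep it and develop the analysis on existing recordings.

1. Standardise acquisition. Use the same frame interval, baseline and stimulus time throughout, for example one frame every five seconds with ten minutes of baseline. Record plant, peel and treatment in a sample sheet that the script reads.

2. Correct drift and segment automatically. Register each movie in Fiji, then run StarDist or simple thresholding on an average projection. Maximum projections favour responding cells. Filter by size and have someone reject pavement cell nuclei on an overlay. Use TrackMate if nuclei move independently.

3. Extract traces in batches. Subtract background frame by frame and calculate ΔF/F, or the ratio for a ratiometric reporter. Flag saturation, lost focus and unstable baselines by fixed rules.

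4. Choose one primary measurement. I would use area under the curve over a fixed window after stimulation, since it needs no decision about what counts as a peak.

5. If frequency or latency matters, add automatic peak detection, such as SciPy's find_peaks. Start with a prominence of about five times the baseline noise and a minimum width of three frames, then tune against mock recordings.

6. Validate once. Use ten to twenty recordings that were not used for tuning, scored blind by two people. The script should recover the known treatment difference and agree with each scorer about as well as they agree with each other. Then freeze the settings and inspect only flagged traces plus a random 5%.

For the larger study, add plants rather than more nuclei per peel, since plants are the independent replicates. Stagger preincubations, randomise treatment order and include controls daily. A lower magnification captures more cells if the signal allows it.

Expect a week or two of setup, after which a day's imaging should need roughly an hour of checking.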